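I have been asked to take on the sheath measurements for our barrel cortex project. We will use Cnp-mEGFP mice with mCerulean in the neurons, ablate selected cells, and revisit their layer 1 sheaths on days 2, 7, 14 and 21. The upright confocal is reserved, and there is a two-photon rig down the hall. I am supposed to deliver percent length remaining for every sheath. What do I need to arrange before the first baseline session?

I should test the gaps in a few fragmented sheaths for membrane before fixing the acquisition settings. These sheaths can end up as bright pieces with faint strands between them, and any strand I fail to record will enter my spreadsheet as lost myelin.

That means I need a pilot mouse. I'll raise the confocal power or averaging, include healthy neighbors, and compare gap signal with the background beside it. A glow in a projection could be blur or a crossing process, so I'll require a thin strand along the sheath in single slices.

If I see none, I'll take the same sheaths down the hall and use 950 nm to avoid exciting mCerulean. There is only a little qualitative evidence favoring two-photon, so the confocal gets the first try.

My figure will be 100 × current length / baseline length, with strands included. For undecided gaps, I'll give the sum as a lower bound plus the full span.

If the tuned confocal shows strands, I'll keep those settings from baseline through day 21. If only two-photon adds meaningful length, I'll move our booking. Otherwise I'll keep the confocal and subtract the empty breaks.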